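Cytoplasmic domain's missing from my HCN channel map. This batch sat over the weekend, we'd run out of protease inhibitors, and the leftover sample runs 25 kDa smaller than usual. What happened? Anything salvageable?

Almost certainly, a protease clipped it over the weekend. The C-linker and nucleotide-binding domain together come to roughly 25 kDa, which fits if your construct ends soon after them. If it's full length, you could instead have lost disordered tail, leaving the domain attached but too mobile to see.

To find out, blot the leftover sample for a terminal tag alongside a good batch, and send the shortened band for peptide mapping. Freeze an aliquot now so it doesn't degrade further.

The data may still give you a useful structure of the pore and voltage sensors. Refine with a membrane-domain mask and describe it as proteolysed, being cautious about gating because the missing region regulates it. If some full-length band remains, or mapping shows the domain survived, try one round of focused classification without alignment in C1. Otherwise, processing can't bring it back.

For the whole channel, make a fresh prep once inhibitors arrive. Use an EDTA-free cocktail throughout, plus 1 mM fresh PMSF at lysis, stay at 4 °C, and freeze grids the day you run SEC, after a quick gel. If you need to pause, do it with pellets or membranes at −80 °C. Should intact protein still give weak density there, try about 1 mM cAMP to help order the domain, provided you don't need the apo state.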